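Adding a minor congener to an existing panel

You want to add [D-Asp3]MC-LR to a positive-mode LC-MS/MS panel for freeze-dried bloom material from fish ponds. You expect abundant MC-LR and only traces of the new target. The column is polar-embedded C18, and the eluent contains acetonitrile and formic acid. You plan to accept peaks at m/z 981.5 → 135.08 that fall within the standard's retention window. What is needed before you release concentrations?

The detail that matters is a trace target measured through 135.08 amid abundant microcystins. Isomers missing an Adda backbone methyl share that transition and overlap the target on this phase. In engineered E. coli extract they make up under 1% of microcystins yet, by a rough estimate, exceed scarce analyte severalfold. Bloom evidence is limited, so test your pond material directly.

Inject real extracts next to the standard, since a clean standard cannot clear a sample. Confirm the target with 539.3, 375.2 and 599.4. Overlay 553.3, 361.2 and 585.3 on its peak. If these three increase together beyond the standard's traces, the isomers are contributing to your number.

To exclude them, try 539.3 for quantitation and 375.2 for confirmation. Their quantitative performance is not established and they are weak at trace levels, so validate them and their quantitation limits. Also run a [Dha7]MC-LR standard to verify separation, as it produces 539.3 too.

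Release the usual result if the isomer fragments are absent and sensitivity is adequate. If they are present, release only a summed-isomer value until your selective transition passes validation.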